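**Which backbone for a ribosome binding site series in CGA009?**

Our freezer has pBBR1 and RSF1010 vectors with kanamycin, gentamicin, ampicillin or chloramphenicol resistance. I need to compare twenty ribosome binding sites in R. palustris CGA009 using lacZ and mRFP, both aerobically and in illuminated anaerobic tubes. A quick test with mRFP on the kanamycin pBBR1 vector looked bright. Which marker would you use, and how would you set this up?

**Best answer**

Use gentamicin at 300 µg/mL. Your test happens to be a combination in which kanamycin does equally well. Swap in lacZ, or move to RSF1010, and kanamycin can leave fewer plasmids than chromosomes despite continued growth and signal. Weak killing is a plausible explanation, though unproven. Chloramphenicol is inadequate, and ampicillin fails phototrophically.

Do these checks before building all twenty. The first, third and fourth matter most.

1. Challenge wild type with each candidate drug under your assay conditions. Note the time to arrest, plate without antibiotic, and give survivors ten days. Expect kanamycin to take roughly twice as long or more, and to leave cells that can recover.
2. Shield the reporter from marker transcription with an rrnC or tonB terminator, or reverse the cassette. Read-through can inflate signal severalfold.
3. Pilot each actual combination of origin, marker and cargo. An mRFP construct cannot vouch for a lacZ one.
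4. Run qPCR on mid-exponential total DNA for the marker and single-copy dxs, using standard curves with 90–110% efficiency. Copy number = marker copies ÷ dxs copies. Anything below one is poorly maintained.
5. Put the mRFP strains through a flow cytometer, including independent transformants and revived stocks. Averages conceal dark cells, which can make up a fifth of even a well-maintained pBBR1 population.
6. Repeat in the illuminated tubes, where copy number may be quite different and more variable. Read expression by RT-qPCR or enzyme assay, because mRFP needs oxygen.

If a pilot fails, change the marker before the dose, since extra antibiotic costs growth with no established gain. Integration into the native plasmid is another option that leaves few dark cells aerobically even without selection, but verify segregation at your site phototrophically.

The evidence is limited to this strain and lightly replicated. Gentamicin's phototrophic maintenance advantage is inferred, so step 6 is your test of it. Any kanamycin construct that passes is fine to use.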